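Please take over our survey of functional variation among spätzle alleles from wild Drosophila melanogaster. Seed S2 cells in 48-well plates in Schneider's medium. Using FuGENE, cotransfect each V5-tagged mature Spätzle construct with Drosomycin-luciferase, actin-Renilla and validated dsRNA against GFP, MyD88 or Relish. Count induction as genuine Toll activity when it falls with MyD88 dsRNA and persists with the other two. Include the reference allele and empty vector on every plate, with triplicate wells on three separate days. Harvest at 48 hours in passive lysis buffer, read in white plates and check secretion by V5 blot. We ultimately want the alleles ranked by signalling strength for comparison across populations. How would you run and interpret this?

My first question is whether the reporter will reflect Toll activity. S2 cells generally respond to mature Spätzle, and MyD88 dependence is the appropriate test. But must a true Toll response also survive loss of Relish? That assumes the pathways stay separate all the way to the reporter. Relish, Dorsal and Dif are all NF-κB proteins that can form mixed dimers, and Drosomycin takes input from both pathways. If Relish helps Dorsal drive this promoter, silencing it could remove Spätzle-induced signal without any Imd stimulation, and your rule would discard working alleles. Findings differ among laboratories, so this needs checking in your cells. An upstream component such as Imd tests pathway identity without that ambiguity.

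I would replace Relish with validated Imd dsRNA in the rule, first running the reference allele with both alongside GFP and MyD88. Induction that needs MyD88 and survives Imd knockdown counts as Toll activity even if Relish knockdown abolishes it. Since ligand supply also affects the signal, I would then rank the mature ligands at subsaturating doses against quantified secreted V5, relative to the reference.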